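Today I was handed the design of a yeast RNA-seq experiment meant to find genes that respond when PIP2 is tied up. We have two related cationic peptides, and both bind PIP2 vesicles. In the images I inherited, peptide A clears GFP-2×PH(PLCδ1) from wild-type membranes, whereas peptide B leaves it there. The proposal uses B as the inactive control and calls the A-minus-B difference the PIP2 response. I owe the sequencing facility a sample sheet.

A quick sample sheet could subtract away the very response we want. B may reduce PIP2 availability too. A biologically active binder can leave this reporter on normal membranes for hours, probably because the reporter holds the lipid more tightly. A might simply be stronger or enter better.

I therefore need to retest B where PIP2 is already partly reduced. I will put galactose-inducible myristoylated p110α into the reporter strain, with kinase-dead p110α in parallel. I won't use the CAAX version, since it leaves almost no labeling to lose.

After growth in raffinose, each strain gets five hours in 2% galactose, with or without B. My essential checkpoint is intermediate labeling with the active kinase alone. If I miss that, I adjust induction. A pilot in that strain will set my sample size, with over 100 cells per group in each of at least three experiments.

For each strain, I will calculate percent labeled without B minus percent labeled with B. A larger loss with active kinase would count against B as a control. Peripheral spots get their own column, as they don't establish PIP2 specificity.

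I also want evidence without the reporter. I will spot dilutions on glucose and galactose with a tolerated dose, comparing soluble p110α against kinase-dead, and PLC1 overexpression against empty vector, always within one medium. Extra inhibition by B, but not by Congo red, would implicate PIP2 over wall stress. Weaker Ypk1 T662 phosphorylation after two hours of 2 µM myriocin would add indirect support.

This reasoning comes from neomycin alone, so I will include it to check my setup, avoiding kanMX strains. Claiming sequestration rather than depletion would also take a total PIP2 measurement. If B tests positive, the sheet will compare each peptide with vehicle while we find another control.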